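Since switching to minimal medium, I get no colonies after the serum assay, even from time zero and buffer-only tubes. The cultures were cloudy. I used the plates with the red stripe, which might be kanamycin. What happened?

Most likely those plates are kanamycin and your strain is sensitive. Blank time-zero and buffer-only plates point away from serum killing.

Streak the culture on a red-stripe plate and on plain LB, alongside a known kanamycin-resistant strain if available.

1. Growth only on LB implicates the plates. Repeat on plain LB, and check the stripe code.
2. Growth on both suggests overdilution or a bad buffer. Minimal cultures often reach lower densities, so measure the OD, remake the buffer and spot 10 µL of each dilution from neat to a millionfold.
3. No growth on either suggests dead cells or cloudiness from precipitated salts. Check under a microscope, then restart from frozen stock in fresh medium with any required supplements.

Give the original plates another day, since stressed cells can appear late.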